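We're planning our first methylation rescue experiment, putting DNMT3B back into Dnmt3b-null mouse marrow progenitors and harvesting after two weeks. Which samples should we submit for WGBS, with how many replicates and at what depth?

I'd submit six groups with four biological replicates each, making 24 libraries. Three replicates is the workable minimum.

1. Wild-type cells with empty vector define normal methylation after the same culture.
2. Null cells with empty vector give the baseline for rescue.
3. Null cells with active DNMT3B, such as DNMT3B1, test rescue. Avoid DNMT3B3, which is catalytically inactive.
4. Null cells with catalytically dead DNMT3B show whether rescue needs its own activity, since DNMT3B can also assist DNMT3A.
5. Fresh null cells show the starting defect.
6. Fresh wild-type cells, compared with group 5, define the regions to score throughout.

Expect group 2 to partly remethylate, probably because cytokine culture keeps DNMT3A high. Measure this in a two-week amplicon pilot and power on the remaining gap to wild type, since halving it takes roughly four times the replicates.

Split each null donor across a day 0 pellet and all three vectors for paired comparisons, and use sex-matched wild-type littermates. Sort reporter-positive cells on day 2 or 3, then again on day 14 with a consistent progenitor gate, because differentiation changes methylation.

Aim for 10 to 15x coverage after deduplication, roughly 200 to 250 million 150 bp read pairs per sample. That supports regional calls, and further money is better spent on mice. Use about 100 ng of DNA with 0.5% unmethylated lambda, looking for at least 99% conversion.

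If DNA is scarce, EM-seq works well from 10 ng. If money is tight, assay the dead mutant by amplicons only.

Before submitting, confirm comparable protein expression and check a few expected targets by amplicon bisulfite sequencing.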